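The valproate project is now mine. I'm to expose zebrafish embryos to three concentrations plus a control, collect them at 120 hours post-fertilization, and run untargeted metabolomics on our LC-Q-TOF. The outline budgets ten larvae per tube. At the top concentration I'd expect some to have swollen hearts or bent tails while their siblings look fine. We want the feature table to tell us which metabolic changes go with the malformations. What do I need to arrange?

The tube contents matter most. Severely abnormal larvae differ metabolically from the other exposed fish, so ten in a tube would give me an average that I couldn't match to any malformation. I may not even gain coverage, since on a sensitive instrument one larva can yield about as many filtered features as ten.

Labs get different results on coverage, so I'll start with about five singles and five pools of ten from one clutch, plus blanks, repeat injections and dilutions of each. I'll look at which features pass, how precise they are, and whether the acylcarnitines we care about are among them.

For singles, the work would go like this.

1. I'll expose one embryo per well, with controls from the same clutch, and record morphology, hatching and survival. A dose that kills few can still leave most unhatched.
2. I'll freeze 8–12 survivors per condition separately, taking both normal and malformed fish.
3. Each gets freeze-dried, bead-milled in 500 µL of 80% isopropanol and centrifuged. I'll inject 20 µL for reversed-phase and 4 µL for HILIC.
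4. Every batch needs blanks, pooled reference aliquots at one larva equivalent, and a 50–200% reference dilution series.
5. I'll keep features whose reference median is at least 2.5 times the blank median, whose dilution slope is positive with R² above 0.64, and whose reference relative standard deviation is below 60%. They also need at least 80% detection in both dilution and biological samples.
6. I'll divide intensities by the batch's reference median and then by the same-clutch control median.
7. I'll mark phenotypes on a principal component plot to see whether the worst-affected fish drive the separation.

If the pilot singles hold our metabolites with acceptable scatter, I'll rewrite the outline for one scored larva per tube. If they don't, I'll use the smallest pool that does, combining only fish of like phenotype.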